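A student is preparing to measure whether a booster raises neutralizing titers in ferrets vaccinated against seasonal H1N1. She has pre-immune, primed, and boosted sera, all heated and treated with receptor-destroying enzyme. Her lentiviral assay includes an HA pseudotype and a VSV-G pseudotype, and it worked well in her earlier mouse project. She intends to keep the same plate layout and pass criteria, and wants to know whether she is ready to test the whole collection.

Validate the control envelope with ferret serum before committing the collection.

**1. How should she do that?**

She should start with RdPro, a modified RD114 envelope, and run VSV-G beside it. Several pre-immune and immune samples should be tested under her exact assay conditions, including the strongest serum concentration. For each virus, percent infectivity is 100 × (serum well − background) / (no-serum well − background). A suitable control stays around 100%, within the spread of no-serum replicates, regardless of dose. The evidence favoring RdPro is sparse, so she cannot skip this check.

**2. Why is her earlier success insufficient?**

Suitability depends on the serum species. Either envelope is reasonable for mice, but ferret sera can block VSV-G despite both pretreatments and no history of VSV. Her old criteria could therefore reject sound samples.

**3. Suppose VSV-G declines, RdPro is level, and pre-immune sera spare the HA virus. Are the titers usable?**

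Yes, because that pattern points to an effect confined to VSV-G. She should use RdPro as her control. Dividing by the depressed VSV-G values would understate neutralization.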